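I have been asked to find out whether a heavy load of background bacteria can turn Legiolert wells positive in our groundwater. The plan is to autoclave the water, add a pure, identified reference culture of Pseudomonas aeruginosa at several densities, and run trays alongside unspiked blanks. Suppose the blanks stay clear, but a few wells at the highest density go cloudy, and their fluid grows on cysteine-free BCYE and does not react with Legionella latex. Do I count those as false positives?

I do. Growth without cysteine and a negative latex test are unsafe grounds for rejection when a tray holds the unknown living community of a groundwater sample. Some wells from such samples contain L. pneumophila despite both results, possibly as an atypical strain or alongside a lookalike.

Either explanation needs live L. pneumophila to have entered the tray. My water will be autoclaved, and the only organism going back in is an identified pure culture of something else. There is no Legionella to enrich, so the ordinary reading is right.

Here is what the job needs.

First, I will autoclave one batch of groundwater, let it cool and divide it among sterile vessels, so that every tray has the same water chemistry.

Second, I will make a dilution series of the reference culture, determine its density by plate count, and spike replicate vessels at each level. The blanks get sterile diluent.

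Third, I will follow the same Legiolert protocol that we use for routine samples, including the sample volume and pretreatment. I will dissolve the reagent, fill and seal the trays, and incubate them with humidity for seven days at the protocol's temperature. Keeping those conditions the same makes the answer relevant to our daily work.

Fourth, I will count any well with brown color or turbidity as positive, recording large and small wells separately.

Fifth, I will streak fluid from positive wells onto BCYE with and without cysteine and run the latex as planned. P. aeruginosa has no need for added cysteine, so growth on both plates with no agglutination is what I expect.

Finally, I will tabulate the fraction of positive trays at each spike density. The cloudy wells go into the report as false positives caused by P. aeruginosa, along with the lowest density that produced them.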